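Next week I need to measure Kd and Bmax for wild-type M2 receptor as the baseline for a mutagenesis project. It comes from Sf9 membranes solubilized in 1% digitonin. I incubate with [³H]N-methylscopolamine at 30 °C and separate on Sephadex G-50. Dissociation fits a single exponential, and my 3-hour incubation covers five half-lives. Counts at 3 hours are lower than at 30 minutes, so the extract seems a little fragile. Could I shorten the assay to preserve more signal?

Plan on about 15 hours instead. In this preparation, binding reaches a temporary maximum at roughly 20 minutes, drops substantially, and then stays put between 9 and 21 hours. What looks like fragility appears to be sites moving slowly into a lower-affinity state. Your 3-hour values are already above equilibrium, and a shorter assay would exaggerate affinity or capacity further. Dissociation can remain single-exponential throughout, so the half-life calculation gives no warning.

Here is how to confirm the timing with your extract.

1. Set up total and nonspecific tubes at about 2, 10, and 60 nM, bracketing the expected Kd of around 10 nM.
2. Sample at 5, 10, 20, 30, 45, and 60 minutes, then at 3, 6, 9, 15, and 21 hours. The late samples matter most.
3. Fit specific binding to the empirical curve B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t). Let the final level P float, since fixing it at zero assumes that all binding eventually disappears. A and k_slow give the size and rate of the fall, and k_fast describes the rise. Evaluate (A/P)·exp(−k_slow·t) at 3 hours to estimate the fractional excess in your present readings.
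4. Inspect the tail. If it is flat and above zero, redistribution is favored. If it keeps sinking, suspect real inactivation.
5. Use 15 hours provided that it is on the flat portion of all three curves.
6. Run a separate saturation experiment at that time and verify that the three endpoints fall on it.
7. If you still suspect that an unstable fraction has died, add saturating radioligand late. Recovery of the lost binding argues that those sites remain functional.

Cooperativity within oligomers might explain the shift, but that is unproven. Repeat the time course for your mutants or if you add an allosteric modulator, and label Bmax as N-methylscopolamine capacity, since other radioligands can count more sites.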